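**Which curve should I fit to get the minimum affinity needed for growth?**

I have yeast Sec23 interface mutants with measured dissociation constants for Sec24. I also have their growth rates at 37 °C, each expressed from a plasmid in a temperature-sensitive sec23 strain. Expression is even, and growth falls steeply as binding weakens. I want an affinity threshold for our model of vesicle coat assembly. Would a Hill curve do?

Check the growth rates before fitting. Heat-inactivated Sec23 may linger and keep Sec24 from weak binders despite even expression, exaggerating the affinity required. Shuffle the same constructs into a deletion strain, verify loss of resident Sec23 by blot, and remeasure at 37 °C. Fit those rates. Include the healthy mutants, because resident protein can also mask defects in assemblies containing several copies. Reports from different labs conflict, so compare your two sets of rates to see whether your threshold was affected.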